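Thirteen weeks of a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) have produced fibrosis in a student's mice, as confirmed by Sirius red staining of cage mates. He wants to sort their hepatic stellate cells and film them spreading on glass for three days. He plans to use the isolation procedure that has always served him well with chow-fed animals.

Where do his cultures' contents originate? They come from the liver, which probably harbors gut bacteria, so even flawless technique can yield contaminated dishes.

What should he change? From digestion onward, every buffer needs penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL), for controls too. Sterility remains unproven, so he should keep antibiotics in the medium and look for bacteria daily.

Should he discard droplet-rich, green-autofluorescent cells? No, these fragile cells appear to be stellate, as fibrosis need not mean droplet loss. He should check with desmin, CD45 and F4/80 staining.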